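**Choosing a zero standard**

Several sugar peaks can shrink on a chromatogram although the enzyme under test accepts just one sugar. An interconverting enzyme, used earlier and supposedly filtered away, probably persists in traces and feeds the other sugars into the one being consumed.

In brain tracing, neurons meant to lack a tracer's entry receptor sometimes become labelled anyway, probably through faint unintended expression. They inflate the count of local connections. In each case, something entered in the books as zero still contributes signal.

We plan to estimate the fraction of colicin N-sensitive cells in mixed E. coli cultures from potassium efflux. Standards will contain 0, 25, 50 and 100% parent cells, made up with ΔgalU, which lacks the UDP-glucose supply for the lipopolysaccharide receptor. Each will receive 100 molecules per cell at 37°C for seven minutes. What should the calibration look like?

This scale is anchored on an upstream defect, and such defects can spare enough product for a large response. Surviving receptor in ΔgalU, the probable counterpart of the carried-over enzyme and the faintly expressed entry protein, would lift the bottom standard. Expect an almost level calibration that cannot distinguish the mixtures. Tracing background can be subtracted, but subtraction here would leave hardly any range.

Removing the precursor supplier leaves efflux close to wild type, whereas removing the transferase WaaG or WaaF eliminates it. The standard must therefore be replaced.

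1. Make up the mixtures with ΔwaaF, keeping five billion washed cells per 6 ml.
2. Disregard growth rankings, which group the responsive ΔgalU with the unresponsive ΔwaaG.
3. Test pure ΔwaaF by efflux at the working dose and duration, requiring agreement with untreated cells in three independent runs.
4. Subtract untreated drift, and check that initial slopes rise with the parent fraction before reading unknowns.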